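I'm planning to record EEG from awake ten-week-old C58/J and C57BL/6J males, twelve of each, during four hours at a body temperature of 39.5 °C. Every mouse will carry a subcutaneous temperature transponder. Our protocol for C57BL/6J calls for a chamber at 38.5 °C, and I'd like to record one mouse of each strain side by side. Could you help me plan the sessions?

These two strains reach the same body temperature at chamber settings about 5 °C apart. C57BL/6J males reach 39.5 °C in 38.5 °C air, whereas C58/J males get there at 33.5 °C. Your usual setting can take C58/J above 40 °C, even though they are the cooler strain at rest. Side-by-side recording would risk their welfare and could make unequal heating look like a strain difference in EEG.

Before recording, agree a removal temperature with your veterinarian. Put two or three C58/J males in the chamber with C57BL/6J mice alongside, at 33.5 °C, and scan them more often than every 20 minutes. Expect the C57BL/6J mice to stay below target. Raise the air temperature for C58/J only if they too level off short of it. Then confirm that each mouse holds 39.5 ± 0.5 °C through a full session at its strain's setting, wearing the recording equipment.

Schedule the strains separately, with 38.5 °C for C57BL/6J and your confirmed setting for C58/J, and report air and body temperatures with the EEG.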